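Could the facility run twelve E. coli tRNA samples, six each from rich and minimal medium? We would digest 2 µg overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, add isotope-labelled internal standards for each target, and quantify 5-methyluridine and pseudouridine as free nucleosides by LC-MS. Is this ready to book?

Most people would worry about unequal ion suppression between samples, but your labelled standards correct for that.

I also considered that you are putting modified residues through a reactive step and watching only the expected products. A susceptible group can take another route, rather as the thymine substitute aminoallyl-dU is unexpectedly cut by DNA footprinting reactions aimed at other bases. With your enzymes, mnm5s2U and its seleno and geranyl relatives can emerge partly as unidentified products 154 Da heavier. They can then read low even when standards recover well and hardly any dinucleotide is left.

This behaviour belongs to that small family of hypermodified wobble uridines. Simpler modified nucleosides are not seen to give the product in the same digest, and both your targets fall outside the family.

Please go ahead and book. Keep the digest as planned, and we'll monitor the two free nucleosides and calculate amounts from their ratios to the internal standards, using ordinary calibration curves.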